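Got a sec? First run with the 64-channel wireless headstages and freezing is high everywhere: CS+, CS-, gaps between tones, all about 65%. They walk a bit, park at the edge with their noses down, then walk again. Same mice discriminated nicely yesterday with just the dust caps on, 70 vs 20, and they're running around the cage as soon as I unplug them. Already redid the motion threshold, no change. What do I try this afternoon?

It sounds like the headstages are too heavy. Walking, parking nose down and perking up once unplugged suggest they're resting the load, and those rests get scored as freezing. Neither a new threshold nor hand scoring will fix that, because resting and freezing look alike in that posture. Yesterday's discrimination is probably intact.

Skip the tones this afternoon so you don't extinguish the memory. Weigh each mouse and its full load, including battery and an estimate for implant and cement. Aim for about 10% of body weight or less, so 2.5 g on a 25 g mouse, which a 64-channel wireless setup can easily exceed. That's only a rough guide, so check the balance too, since a tall or forward-leaning stack pulls the nose down.

Then film two or three mice from the side in their home cages, for ten minutes each with the dust cap, the headstage switched off and the headstage on, with rests between. Parking with the power off points to load. If it only happens with power on, check for heat, an LED or ultrasonic whine. If they move normally throughout, suspect that plug-in restraint is making them fearful in the chamber, and give them a few days of practice connections, with 15 to 20 minutes to settle before testing.

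If it's load, fit the smallest battery that covers the session, remove optional housing and keep the mass low and centered. You can also take some weight off with a thread, overhead pulley and counterweight. If that gets them walking, you have both confirmation and a stopgap. Unplug any mouse that can't lift its head.

Once it's lighter, habituate them with a dummy for about five days, building from ten minutes to the full session length. That may not be enough, so retest only when they carry their heads level for a whole session and immobility without tones is near dust-cap levels. If they still park, switch to a lighter 32-channel unit or a tether with a commutator. Failing that, measure freezing in a separate cohort without headstages under the same protocol, and align these recordings to the tones, giving up alignment to freezing bouts. Leave the 65% run out of your fear analysis, but log its tones as extinction exposure.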